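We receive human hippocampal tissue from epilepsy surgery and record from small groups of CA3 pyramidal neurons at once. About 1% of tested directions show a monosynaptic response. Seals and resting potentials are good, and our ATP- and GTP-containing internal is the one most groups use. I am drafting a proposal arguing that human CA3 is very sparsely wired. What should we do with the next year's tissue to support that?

Spend it checking whether your pipettes lower the count. In rat CA3, standard patching can miss most connections even in flawless recordings, perhaps because ATP and GTP spilled during approach suppress transmission. Whether this carries over to human tissue needs testing.

Split each donor's slices between your internal and an ATP/GTP-free version, matching temperature, subregion and spacing, and watching for rundown. Aim for roughly 500 directions each. Compare connections per tested direction as a ratio, with intervals clustered by donor. Until then, present 1% as a detection rate and hold back the claim of sparseness.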